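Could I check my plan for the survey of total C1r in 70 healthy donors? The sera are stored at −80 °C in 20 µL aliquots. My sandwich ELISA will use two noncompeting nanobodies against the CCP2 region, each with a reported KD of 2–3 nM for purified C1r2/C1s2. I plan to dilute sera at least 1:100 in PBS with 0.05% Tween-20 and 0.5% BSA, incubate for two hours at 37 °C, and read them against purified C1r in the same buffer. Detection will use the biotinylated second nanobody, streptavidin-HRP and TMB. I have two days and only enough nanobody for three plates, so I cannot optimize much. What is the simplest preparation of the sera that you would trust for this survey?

The main question is whether serum C1r will look like your standard. Purified C1r is a free dimer, whereas most serum C1r sits with C1s inside the calcium-dependent C1 complex. Your affinities were measured without C1q, so they do not establish that both CCP2 epitopes are accessible in whole C1. Masking is therefore a risk, and it could vary between donors.

Would dilution alone remove it? Diluting 1:100 in calcium-free PBS lowers both protein and calcium concentrations, and two hours at 37 °C should allow some dissociation. However, the serum contributes calcium, and neither Tween nor BSA ensures complete release. Good recovery of spiked C1r would not settle this, because the spike may remain free.

EDTA disassembles C1 while leaving the C1r dimer intact, making sample and standard more alike. It is unlikely to damage the epitopes, since the calcium sites lie in the CUB and EGF domains, and it will be washed away before the HRP step. C1r could activate and bind C1 inhibitor during incubation, but the inhibitor attacks the protease domain, so interference at CCP2 is a smaller concern. High salt could also release C1q but might weaken nanobody binding, while heating risks aggregation.

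The plates are sufficient: 70 donors in duplicate need 70 × 2 = 140 of your 3 × 96 = 288 wells, so the survey and standards fit on two, leaving one for a pilot.

I would add 10 mM EDTA to your existing diluent, at pH 7.4, and use it for both sera and standards. Thaw each aliquot once, dilute, leave for 30 minutes at room temperature, and continue as planned. As the one precaution, use the first plate to run serial dilutions of a few sera, choosing a survey dilution at which they parallel the standard curve. I am fairly confident that this will give a sound measure of total C1r, though less sure how much plain PBS would have missed.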